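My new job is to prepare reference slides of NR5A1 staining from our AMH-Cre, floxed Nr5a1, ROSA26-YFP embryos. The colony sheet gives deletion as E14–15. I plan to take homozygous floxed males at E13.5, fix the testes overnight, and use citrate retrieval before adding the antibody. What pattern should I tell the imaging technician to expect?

I was about to answer from the sheet, which would mean reading "seen by" as "starts at". Recorded dates can only be as early as the samples and assays behind them allow. So my supposedly normal cords could already be blank, and I might waste weeks adjusting a good antibody.

This driver can turn on YFP in essentially all Sertoli cells by E12.5, with NR5A1 still present then but gone at E13.5. I will tell the technician that negative Sertoli nuclei beside positive Leydig cells are quite possible. Since labs get differing results, I will check ours at E11.5, E12.5 and E13.5, sexing the first by PCR and finding Sertoli cells by GATA4 and, once cords form, position. Only an unlabeled early stage will date the onset. My reference slides will come from embryos with wild-type Nr5a1.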